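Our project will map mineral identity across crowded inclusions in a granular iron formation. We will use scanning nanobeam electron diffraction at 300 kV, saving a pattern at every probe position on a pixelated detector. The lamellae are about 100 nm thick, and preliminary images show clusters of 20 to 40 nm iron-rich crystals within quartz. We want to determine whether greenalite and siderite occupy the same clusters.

Phase assignments will come from scans acquired after the surrounding quartz has been amorphized. Even a narrow probe passes through quartz above or below an inclusion, and masking quartz reflections in software would leave double-diffraction spots. Because quartz disorders faster than either target mineral, irradiation can eliminate both contributions.

That difference is known from practice, without measured dose limits, so we will first verify it on a disposable cluster. Should the inclusions fade equally quickly, we will restrict analysis to low-dose patterns from crystals reaching both lamella surfaces.

After calibration, texture imaging and a baseline scan, we will flood each field with a broad beam, raising the intensity slowly and checking diffraction periodically. Exposure will end when quartz gives only diffuse scattering near 4 Å while inclusion reflections remain sharp. We will log flux multiplied by time, then rescan at unchanged tilt. Crystals with shifted or new reflections will be excluded as possibly altered.

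Greenalite assignments will require the 7.2 Å basal repeat plus the approximately 23 Å superlattice in edge-on plates, so our optics must separate reflections 0.43 nm⁻¹ apart. Siderite will be indexed from angles and spacings of 3.59, 2.79, 2.35 and 1.73 Å.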